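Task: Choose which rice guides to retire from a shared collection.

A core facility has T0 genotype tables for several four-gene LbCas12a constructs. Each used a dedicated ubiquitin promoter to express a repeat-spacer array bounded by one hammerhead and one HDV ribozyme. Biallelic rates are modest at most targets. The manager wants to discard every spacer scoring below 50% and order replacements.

These rates arise from each spacer acting within a particular construct. In stable rice, arrays with only terminal ribozymes can make good guides look weak, even though Cas12a processes arrays and the promoter is strong. Before discarding anything, reclone the same spacers as individual hammerhead-crRNA-HDV units, still under their own Pol II promoter, because high rates depend on both features. Not every laboratory sees this benefit, so compare the layouts for one guide set across at least 30 lines each. Retire spacers that remain weak in the better layout.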